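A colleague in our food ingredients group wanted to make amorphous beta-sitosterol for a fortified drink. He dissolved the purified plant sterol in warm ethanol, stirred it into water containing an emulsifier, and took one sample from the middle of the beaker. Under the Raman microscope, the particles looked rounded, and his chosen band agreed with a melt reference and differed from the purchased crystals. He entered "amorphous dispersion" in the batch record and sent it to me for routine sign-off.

I can't approve that entry yet. Sterols can pack in several ways, including as hydrates, and he measured only one crystal form. Another could share the melt's band position and could have grown within the droplets without changing their shape. For now, the record should say that the band differs from the purchased crystals but leaves the physical form unresolved.

The main omission is a direct test of order. He should make a fresh batch and examine the surface film, bulk liquid and any deposit while wet, immediately and at intervals through the intended storage time. Natural sitosterol is a single enantiomer, so its crystals lack inversion symmetry and second harmonic generation is suitable. He should rotate the polarization to catch dark orientations, verify a narrow peak at half the laser wavelength, and overlay the signal on a Raman map to establish that it comes from sterol. Without that instrument, he can use polarized microscopy or wet diffraction.

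He should also compare full spectra, including 2850–3100 cm⁻¹, and check any suspect form by powder diffraction, allowing for changes on drying. I will sign when repeat batches match the melt throughout and show no order.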